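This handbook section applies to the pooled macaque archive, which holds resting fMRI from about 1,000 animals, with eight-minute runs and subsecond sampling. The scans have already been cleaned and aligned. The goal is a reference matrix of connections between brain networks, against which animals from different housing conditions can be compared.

Most people start with about 25 networks, but these can merge distinct signals and produce false edges.

1. Run stochastic PROFUMO at 25, 100 and 150 modes, because larger fits add overlapping subcomponents while preserving broad networks.
2. Count the modes that are neither empty nor artefacts. Classic PROFUMO can shrink to roughly 40, and upgrading alone may not prevent this.
3. Compare regularised partial correlations between animals at each size, since separating signals should make them sparser and more alike.
4. Confirm that gain before adopting a larger fit, because the expectation comes from large human cohorts.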